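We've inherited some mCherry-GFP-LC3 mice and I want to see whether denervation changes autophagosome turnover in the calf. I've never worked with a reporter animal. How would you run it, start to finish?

I'd denervate one leg, sham-operate the other, and compare puncta with and without a lysosomal delivery block. Autophagosomes glow both green and red, whereas acidic autolysosomes quench GFP and appear red only. First genotype the colony and confirm muscle expression in a fed and an overnight-fasted mouse, with a nontransgenic littermate for autofluorescence.

With ethical approval, anesthesia and analgesia, remove 3 to 5 mm of sciatic nerve at mid-thigh. Start with day 7 and about six mice per treatment, adding days 3 and 14 if possible, since the response changes over time. Give saline or colchicine at 0.4 mg/kg/day intraperitoneally for the final two days, and harvest at a consistent hour. This usually raises muscle LC3-II in fed mice, but not in every laboratory, so check in a few unoperated animals beforehand. If it fails, consider adding groups briefly fasted during treatment, which need specific approval and measure only induced turnover. Don't raise the dose, since 0.6 mg/kg can be lethal.

Weigh the gastrocnemius to confirm atrophy and freeze part for LC3 and p62 blots. Fix the rest promptly in 4% paraformaldehyde at pH 7.4 for two to four hours, sink it in 30% sucrose, and cut 10 µm cryosections in dim light. Image native fluorescence promptly by confocal with fixed settings. Avoid GFP antibodies, which also detect the quenched protein.

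Count both puncta types blind in matched regions, per fiber and per area because fibers shrink, treating the mouse as the replicate. A larger colchicine-induced rise in double-positive puncta on the denervated side indicates faster turnover. Red puncta alone can mislead, because mCherry lingers in lysosomes.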